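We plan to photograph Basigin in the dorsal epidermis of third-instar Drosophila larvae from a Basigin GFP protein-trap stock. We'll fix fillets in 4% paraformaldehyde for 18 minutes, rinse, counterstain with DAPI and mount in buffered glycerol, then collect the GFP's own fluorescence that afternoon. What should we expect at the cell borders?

Fixed epidermis makes me pause, since an earlier treatment can keep a later probe from its target. Coating a lipid-spotted membrane with blocker, for instance, can stop a test protein binding, possibly by covering the lipids. With rat anti-Basigin, fixing first leaves epidermis blank despite bright neurons and neuromuscular junctions, perhaps through masking. That antibody calls for 15 minutes on live fillets, and Tween-20 instead of Triton afterwards.

But such a failure needs a probe that must bind. Your fluorophore is already part of the protein, and GFP ordinarily stays fluorescent through brief paraformaldehyde fixation. Expect outlined epidermal cells, with signal along some dendrite stretches too. Fix, mount and image just as you planned.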